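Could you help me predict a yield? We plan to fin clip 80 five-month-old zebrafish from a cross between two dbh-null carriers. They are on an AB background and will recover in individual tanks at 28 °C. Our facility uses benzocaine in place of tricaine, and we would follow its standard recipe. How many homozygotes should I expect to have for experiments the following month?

Your forecast involves two numbers, how many mutants you start with and how many come through a treatment standardized on normal animals. Inheritance gives only the first. A subgroup with lower tolerance can be depleted even while most recoveries look reassuring.

You should start with about 20 homozygotes, with a standard deviation of about four, because they reach adulthood at Mendelian ratios. The other 60 or so fish can tell you nothing about how those tolerate benzocaine. If they tolerate it badly, 20 will be an overestimate, and the gap could be mistaken for a developmental defect.

With tricaine, adult dbh homozygotes often die at the routine 0.16 mg/ml and survive 0.08 mg/ml. This comes from a single laboratory and is unexplained. Benzocaine is a related drug, which makes me suspicious, but I can't give you a loss rate or promise that halving it would work.

I would ask your veterinarian about using buffered tricaine at 0.08 mg/ml for this whole family, beginning with the first fish. Take them individually, allow extra time, and clip once each has lost balance and ignores a gentle tail pinch while still breathing regularly. If you must use benzocaine, agree on a cautious pilot with a few fish. Follow them through the next morning, genotype every one, including any that die, and hold back the rest until you know that homozygotes have recovered.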